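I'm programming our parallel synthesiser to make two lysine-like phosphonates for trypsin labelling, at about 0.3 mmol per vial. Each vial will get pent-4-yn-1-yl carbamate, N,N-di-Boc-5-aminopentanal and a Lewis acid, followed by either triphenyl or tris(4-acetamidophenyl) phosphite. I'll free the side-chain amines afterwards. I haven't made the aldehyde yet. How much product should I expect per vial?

Load 5-azidopentanal instead. The di-Boc aldehyde gives 5% or less in this condensation, whereas the azide should give about 60–70%, or roughly 0.2 mmol per vial. Program 16 hours at room temperature, using catalytic copper(II) triflate in dichloromethane for the diphenyl ester and boron trifluoride etherate in acetonitrile for the other. Small azides can explode, so keep batches small and shielded, and never distil them. Release the amines with polymer-supported triphenylphosphine in THF plus water for 72 hours, confirming on a portion that the alkyne and both esters survive before reducing the rest.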